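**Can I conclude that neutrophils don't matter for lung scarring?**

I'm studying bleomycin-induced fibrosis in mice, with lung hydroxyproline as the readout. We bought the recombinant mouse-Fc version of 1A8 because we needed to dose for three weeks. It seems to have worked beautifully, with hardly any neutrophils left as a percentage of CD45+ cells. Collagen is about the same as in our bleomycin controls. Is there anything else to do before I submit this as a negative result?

**Accepted answer**

Removing one leukocyte population can make another grow. With mouse-Fc 1A8, monocytes can increase even as neutrophils vanish, and because monocyte-derived cells participate in lung fibrosis, an increase could conceal protection. The antibody comparison rests on limited work in skin, so you'll have to measure whether this happens in your lungs.

Your percentages can't settle it. Deleting a fraction f of CD45+ cells scales the remaining frequencies by 1/(1−f) without adding a single cell. I would do the following:

1. Run a bleomycin-plus-matched-isotype arm for each depleting antibody.
2. Draw small blood samples at the outset, 24 hours after each dose and right before the following one. Take lungs at termination.
3. Select live CD45+ CD11b+ events and ignore Ly6G, which is blocked by your injections. Neutrophils are Siglec-F-negative and Ly6C-intermediate, as well as CD115-negative in blood. Use CD115 for blood monocytes and high Ly6C for tissue monocytes, checking that those gates separate cleanly in lung.
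4. Add counting beads to get numbers per microliter and per lung. Report depleted/control ratios with confidence intervals for both cell types.
5. Look for continuous neutrophil suppression and no meaningful monocyte movement, up or down, at either site. Use control variation as your yardstick, and treat broad intervals as inconclusive.
6. If monocytes are stable, go ahead. **If they are up, redo the experiment with a regimen you verify leaves them alone.** Try rat 1A8, although it may also shift monocytes and often depletes inadequately over weeks, particularly in C57BL/6. Genetic neutropenia, equally validated, is the fallback.

Your negative result is credible if both regimens substantially reduce lung neutrophils and neither changes collagen. Protection with both would favor a neutrophil role. Protection with just the rat version would point toward compensation, while protection with just the mouse version couldn't distinguish better depletion from monocytosis.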